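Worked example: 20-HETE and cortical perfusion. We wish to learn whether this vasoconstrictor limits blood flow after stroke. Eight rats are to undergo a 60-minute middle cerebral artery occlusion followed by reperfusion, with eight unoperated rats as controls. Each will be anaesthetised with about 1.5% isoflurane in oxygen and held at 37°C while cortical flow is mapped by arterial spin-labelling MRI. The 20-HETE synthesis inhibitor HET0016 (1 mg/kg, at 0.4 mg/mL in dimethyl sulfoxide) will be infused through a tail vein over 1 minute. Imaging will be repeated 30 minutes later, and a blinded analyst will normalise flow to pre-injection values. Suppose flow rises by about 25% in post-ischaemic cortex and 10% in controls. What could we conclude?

Your dose works out to 2.5 mL/kg of neat DMSO, about 2.75 g/kg, or 0.75 mL in one minute for a 300 g rat. A before-and-after injection design suits small aqueous doses, because it assumes the vehicle does nothing. Here you are delivering roughly 4% of blood volume as a strongly hyperosmolar solvent. At that dose DMSO can haemolyse red cells, expand plasma volume, dilate vessels and reduce brain oedema, plausibly changing flow by the full 10 to 25%.

Your unoperated rats cannot subtract this out. Post-ischaemic cortex is swollen, leaky and poorly autoregulated, so it may respond more to the solvent or to any change in blood pressure. Its baseline may also be lower, making the same absolute rise a larger percentage.

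Spin labelling likewise relies on properties of normal blood and brain, including predictable relaxation and arrival times. Stroke alters these, but normalising to baseline removes much of any stable error. Changes caused by the injection would remain, though I would rank them below DMSO's real circulatory effects.

You could conclude only that measured perfusion rose proportionally more in post-ischaemic cortex after HET0016 plus DMSO. You could not attribute that to 20-HETE. Reformulate the drug in an aqueous vehicle such as hydroxypropyl-beta-cyclodextrin, and compare it with matched vehicle in both stroke and sham-operated rats, monitoring blood pressure, blood gases and haematocrit. A larger drug-minus-vehicle response after stroke, together with reduced cortical 20-HETE, would support your hypothesis.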